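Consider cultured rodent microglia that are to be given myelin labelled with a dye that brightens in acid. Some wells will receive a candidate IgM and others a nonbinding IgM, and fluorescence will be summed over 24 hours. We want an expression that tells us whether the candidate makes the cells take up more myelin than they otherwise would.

Cells given myelin and vehicle produce a background-subtracted signal V. Let the candidate multiply this by a and the control by b, so that T = aV and C = bV. Here we assume that wells on one plate, with matched buffers and antibody doses, share the same underlying baseline.

The customary ratio is then

T/C = a/b = (T/V)/(C/V).

Treating this as a requires the further assumption that b = 1, which can fail. ChromPure Human IgM can give b below 1 in BV-2 cells and primary rat microglia fed pHrodo-labelled rat myelin in low serum. If b were 0.8, an inert candidate would score 1.25.

Measuring V separates the factors, since a = T/V and b = C/V, whatever causes the dimming.

Therefore put all three conditions on every plate, form the three ratios within each of at least three independent experiments, and derive confidence intervals from their logarithms. Conclude stimulation only when the T/V interval exceeds 1, and require the same of T/C for specificity.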